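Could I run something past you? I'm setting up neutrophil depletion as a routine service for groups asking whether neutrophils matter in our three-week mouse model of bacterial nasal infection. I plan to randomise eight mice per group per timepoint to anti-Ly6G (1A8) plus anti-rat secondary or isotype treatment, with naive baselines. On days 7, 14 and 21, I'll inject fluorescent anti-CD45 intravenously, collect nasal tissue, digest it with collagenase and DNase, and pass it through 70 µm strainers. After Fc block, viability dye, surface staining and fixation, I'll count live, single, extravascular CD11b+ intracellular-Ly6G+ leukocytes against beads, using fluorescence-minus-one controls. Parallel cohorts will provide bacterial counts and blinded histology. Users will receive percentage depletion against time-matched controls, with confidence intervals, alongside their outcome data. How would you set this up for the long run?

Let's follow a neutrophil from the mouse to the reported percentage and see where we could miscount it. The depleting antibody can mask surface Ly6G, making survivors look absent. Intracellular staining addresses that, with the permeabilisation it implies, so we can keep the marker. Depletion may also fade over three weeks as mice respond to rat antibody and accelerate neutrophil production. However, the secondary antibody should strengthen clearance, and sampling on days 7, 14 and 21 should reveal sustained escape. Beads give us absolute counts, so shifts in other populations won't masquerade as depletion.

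The last step pools every neutrophil, so we should ask whether they all respond alike. Logic cannot settle that, but experimental data, so far sparse, suggest that nasal Siglec-F-positive neutrophils can stay depleted for weeks while Siglec-F-negative ones fall inconsistently. Results differ between laboratories, so this is a risk to check here. Prolonged treatment like ours is where it can appear; over a single week both subsets may fall, and splitting adds little if controls hold few positive cells.

We should add Siglec-F before fixation, keep it out of any dump channel and divide the Ly6G-positive gate using a fluorescence-minus-one control. Users should receive each subset's counts and depletion on days 7, 14 and 21, and interpret their outcomes according to which cells actually fell.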